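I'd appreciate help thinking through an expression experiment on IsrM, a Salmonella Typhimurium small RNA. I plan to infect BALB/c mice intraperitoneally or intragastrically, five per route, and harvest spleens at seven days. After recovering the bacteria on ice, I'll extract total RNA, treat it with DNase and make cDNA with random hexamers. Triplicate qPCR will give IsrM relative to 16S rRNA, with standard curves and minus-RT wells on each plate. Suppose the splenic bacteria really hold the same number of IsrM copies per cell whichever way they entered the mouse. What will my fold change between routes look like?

Equal IsrM copies per cell should give a fold change near 1, meaning a ΔΔCt near zero.

What could undo that is the denominator. Ribosome content follows growth rate, so if bacteria from one route carried half as much 16S per cell, their IsrM would appear doubled. That would need the two populations to be in substantially different physiological states. Here, both come from the same organ in the same mouse strain on the same day. Oral infection reaches the spleen later and may give a different burden, but by day seven both populations should have spent days growing mainly inside splenic macrophages. Their ribosome content should reflect that shared environment far more than their way in, and a difference in bacterial numbers divides out in the ratio. Any remaining 16S difference is likely to be small beside the variation between mice.

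The straightforward expectation holds. You should see a fold change of about 1, with individual mice scattering by perhaps twofold as a rough guide, and no consistent separation between routes.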